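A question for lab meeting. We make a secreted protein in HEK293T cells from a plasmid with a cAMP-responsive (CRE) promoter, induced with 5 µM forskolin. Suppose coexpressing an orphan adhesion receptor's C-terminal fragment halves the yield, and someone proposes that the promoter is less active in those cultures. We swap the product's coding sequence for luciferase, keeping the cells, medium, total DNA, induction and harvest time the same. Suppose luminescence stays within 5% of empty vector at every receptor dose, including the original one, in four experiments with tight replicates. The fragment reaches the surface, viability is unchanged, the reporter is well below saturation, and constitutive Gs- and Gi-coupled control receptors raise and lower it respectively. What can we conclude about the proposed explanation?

The yield of a secreted protein depends on transcription, translation, folding, export and survival in the medium. Halving it does not tell us which step suffered. The promoter proposal does make a prediction, though, which is that another coding sequence behind the same promoter should also lose output. Luciferase stays within 5%, in four experiments precise enough to reveal a halving easily.

Could the induction be hiding a difference? With very little forskolin there might be no activity to suppress, and with a great deal the response could flatten at its ceiling. But at 5 µM the Gs control raises the signal and the Gi control lowers it, and the reporter is unsaturated. The assay has room to move in both directions.

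Too little receptor is also a poor explanation, since the series includes the dose that halved the yield and the fragment reaches the surface. Matched DNA and unchanged viability argue against unequal loading or cell loss.

Timing deserves a moment, because secreted product accumulates while luciferase reflects more recent expression. An early dip could have faded by harvest. Yet it would have to be large enough to cost half the product and then vanish at every receptor dose, while the fragment is still being expressed. An opposing effect that stabilises luciferase would need a similarly exact coincidence. Neither has any support here.

I would conclude that reduced promoter activity does not explain the lost yield under these conditions, and I would spend no more experiments on that proposal. I am quite confident of this reading. The loss most likely arises after transcription begins and depends on the product's own message or protein. Competition for folding or export is a reasonable expectation, but these data do not establish it, nor do they show that the fragment is silent in other signalling pathways.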